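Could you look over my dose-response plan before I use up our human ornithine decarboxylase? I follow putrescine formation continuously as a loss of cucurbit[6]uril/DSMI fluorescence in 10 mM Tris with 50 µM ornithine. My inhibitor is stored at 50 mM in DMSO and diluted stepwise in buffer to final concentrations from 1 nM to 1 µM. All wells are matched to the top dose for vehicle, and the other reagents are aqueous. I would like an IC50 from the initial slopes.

The standard approach is to compare slopes with a matched vehicle control, and its weakness is that matching cannot recover a signal the solvent has already removed. DMSO competes with DSMI for cucurbit[6]uril, which starts to matter at around 0.015% and costs about half the fluorescence near 0.056%.

Your top dose, however, is a 50,000-fold dilution of the stock, giving 0.002% DMSO. That is below the roughly 0.005% at which losses are still negligible, so go ahead with continuous reads as planned.

Run replicate wells at each dose alongside uninhibited and enzyme-free controls. Include the customary wells containing inhibitor without enzyme, since a compound can bind the host itself. Fit the early, linear part of each trace and subtract the enzyme-free drift. Calculate percent activity as 100 times the corrected slope divided by the corrected vehicle slope, then fit activity against log concentration.

Report the IC50 together with your ornithine concentration, because a competitive inhibitor looks weaker when there is more substrate. Your stocks and plate format can stay as they are.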